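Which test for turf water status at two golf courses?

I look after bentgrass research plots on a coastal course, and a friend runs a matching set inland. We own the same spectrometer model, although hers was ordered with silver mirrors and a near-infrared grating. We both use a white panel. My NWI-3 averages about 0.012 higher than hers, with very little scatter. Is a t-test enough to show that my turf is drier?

Best answer: A t-test cannot tell whether that gap belongs to the grass or the equipment. Different mirrors or gratings can shift 970 nm readings in ways a white panel leaves behind. An error of roughly 2% in R970/R880 moves NWI-3 by 0.01, nearly your whole gap, without adding scatter. There is too little published evidence to predict your offset, so get both units onto one course.

Read the same patches at the same moment, from well watered to parched, with matching height, field of view, panel and smoothing. For each patch, subtract your value from hers, and graph the result against your joint average. If the graph is flat, add the average difference to your original data. If it slopes, convert your values with a Deming regression.

Try the conversion on fresh patches another day, where the remaining differences should center on zero. Then compare courses, including the conversion's uncertainty alongside sampling error.

If you cannot meet, compare treatments within each instrument and session, and settle the course question with leaf water potential.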